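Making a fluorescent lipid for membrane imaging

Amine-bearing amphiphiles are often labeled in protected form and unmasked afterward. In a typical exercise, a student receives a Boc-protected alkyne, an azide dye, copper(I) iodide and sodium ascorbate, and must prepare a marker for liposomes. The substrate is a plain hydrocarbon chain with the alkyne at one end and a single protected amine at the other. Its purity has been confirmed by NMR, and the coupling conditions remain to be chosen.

Begin by inspecting the substrate for metal-binding sites. Peptides such as caspofungin can resist coupling despite Boc protection, apparently because neighboring hydroxyls and amides capture copper, and they warrant a ligand such as 2,2′-bipyridine. A hydrocarbon bearing one carbamate offers no such pocket, so the standard ligand-free procedure is appropriate.

Stir the alkyne, at about 8 mM in DMF under argon, with two equivalents of dye. Start with 0.2 equivalents of copper(I) iodide and 0.4 of ascorbate. Allow two hours at room temperature, then look by LC-MS for a dye-bearing product of the combined mass, raising the temperature to 60°C if necessary. Purify by chromatography, cleave the Boc group with concentrated hydrochloric acid in isopropanol (1:3, two hours, room temperature), and repurify.

Findings on which substrates need a ligand are few and inconsistent, so confirm conversion on a small portion. With this lipid, a stalled reaction should first prompt a check of oxygen exclusion and reagent quality.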